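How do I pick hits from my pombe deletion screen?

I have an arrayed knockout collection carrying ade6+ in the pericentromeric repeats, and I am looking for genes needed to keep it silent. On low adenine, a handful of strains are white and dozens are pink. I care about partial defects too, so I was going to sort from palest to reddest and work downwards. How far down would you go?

I would make the cut on a different plate. Colour finds strong defects about as well as growth without adenine does, but pink colonies are a poor source of partial defects. Expect known silencing genes to be around four times as frequent among intermediate growers as among pinks, possibly because many deletions affect pigment alone.

Pin the collection in quadruplicate on PMG lacking adenine but containing your other supplements. Include wild type, clr4Δ and the mild mutant sir2Δ. Incubate at 32°C for about five days, adjusting until sir2Δ separates from wild type.

Sort colony sizes into four classes: strong, intermediate, slightly above wild type, and wild type. Take everything in the first two. Keep a grower even if it looks red on low adenine, and don't save any slots for pinks.

The evidence for this is narrow, and some weak mutants will escape. Check your cutoff by dividing known silencing genes by total strains in each class, and go further down if known genes keep appearing. Then confirm deletions by PCR and measure native centromeric transcripts.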